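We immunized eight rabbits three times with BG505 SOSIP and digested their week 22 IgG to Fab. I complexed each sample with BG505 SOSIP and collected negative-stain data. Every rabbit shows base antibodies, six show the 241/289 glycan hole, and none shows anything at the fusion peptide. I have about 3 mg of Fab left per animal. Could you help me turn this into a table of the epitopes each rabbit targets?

Map all eight on a second trimer first. The immunogen-matched probe can miss antibodies that a related trimer reveals, particularly at conserved gp41 sites, possibly because strain-specific binders dominate the images. Choose a stable, native-like clade A trimer that the rabbits never received and that their sera bind in ELISA. Complex each Fab sample with it separately, keeping your original conditions and similar particle counts. Tabulate epitopes by rabbit and probe, then report the union as each rabbit's minimum repertoire. Label remaining blanks "not detected with these probes."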